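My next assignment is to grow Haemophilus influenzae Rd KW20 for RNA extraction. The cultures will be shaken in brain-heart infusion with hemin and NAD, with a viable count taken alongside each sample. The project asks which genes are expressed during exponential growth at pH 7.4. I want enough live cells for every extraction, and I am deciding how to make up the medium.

I should make the broth at pH 7.4 and grow the cells as usual. A near-neutral start is costly when the goal is live yield from this strain at 18 hours, where beginning at pH 9.0 gives about fourfold more. My samples will come from exponential growth, however, and pH 7.4 is the very condition under study. Alkaline broth would give me expression data for a different condition. If I need more RNA, I'll grow a larger volume and keep the pH at 7.4.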